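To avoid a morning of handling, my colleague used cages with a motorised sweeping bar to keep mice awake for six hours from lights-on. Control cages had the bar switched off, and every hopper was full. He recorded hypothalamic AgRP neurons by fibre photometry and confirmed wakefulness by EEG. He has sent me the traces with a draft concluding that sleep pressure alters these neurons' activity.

The EEG establishes wakefulness, but these neurons also track hunger. With gentle handling over that interval, mice can end up about 5% lighter despite free food, while consumption may hold steady or more than double. The picture is inconsistent across labs, and he must check it afresh for a sweeping bar.

He should begin by measuring food eaten, excluding spilled fragments. Each mouse's final weight should be compared with its own average at that hour on two baseline days.

A drop in weight calls for more than pair-feeding, since identical rations need not give identical energy balance. He should record from a third group with the bar off, water available and chow removed for those six hours. He should adjust the restriction to match the loss and confirm sleep by EEG. Supplementing deprived mice enough to hold their weight, with diet-matched sleepers, offers another test. Both approaches still need validation.

Increased eating calls for matched intake or no food in either group, and it does not rule out a deficit.

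Any activity pattern that fasting reproduces may be metabolic.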